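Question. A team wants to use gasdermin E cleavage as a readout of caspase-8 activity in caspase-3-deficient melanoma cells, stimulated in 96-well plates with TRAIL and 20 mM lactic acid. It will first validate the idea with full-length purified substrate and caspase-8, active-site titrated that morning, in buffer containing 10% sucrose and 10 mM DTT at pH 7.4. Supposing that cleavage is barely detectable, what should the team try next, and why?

Model answer. Most people would suspect dead enzyme, but the same-day titration establishes how much is active.

More telling is that the pair will be judged under one default condition and then used under another. Reactions differ in their working ranges, and a default makes those that lie far from it look feeble. Enzymes that digest plant cell walls show this: compared on leaves in one buffer, a powerful one can appear almost inert because it prefers a different acidity.

Here the tube is at pH 7.4, while lactic acid is likely to acidify the cells. The validation could underestimate cleavage and lead the team to abandon a workable readout.

The direction is a particular fact about this pair. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, at Asp270, and appears not to need caspase-3 in acidified cells. The support is qualitative and the mechanism unknown. The team should therefore repeat the digest at pH 7.4, 7.0 and 6.5, using 2 µM substrate with and without 100 nM enzyme, and compare the fraction cleaved at 30 and 120 minutes. At pH 6.5, either a caspase inhibitor or the D270A substitution should remove the fragment. It should then measure pH inside the stimulated cells and judge the readout at that value.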